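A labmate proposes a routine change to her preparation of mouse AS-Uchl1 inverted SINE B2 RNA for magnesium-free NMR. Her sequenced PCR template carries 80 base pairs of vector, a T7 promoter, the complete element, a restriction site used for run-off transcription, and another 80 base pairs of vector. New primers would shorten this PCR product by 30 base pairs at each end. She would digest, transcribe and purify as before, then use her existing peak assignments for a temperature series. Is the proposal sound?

The proposal is sound. The numbers deserve a moment's thought, because removing 30 nucleotides from each end of this RNA disrupts its core's native base pairing in the absence of magnesium. Further 3′ trimming restores that pairing, and going one nucleotide beyond the restored core brings in non-native signals. Anyone shortening the RNA for structural work should therefore compare the fragment with the full-length molecule by imino proton NMR, which reports base pairs.

Her cuts, though, fall in DNA that is never transcribed. One lies upstream of the promoter, and the other lies beyond the restriction site, on a piece that digestion removes. The polymerase will start and stop where it always does, giving the same intact RNA. She can follow her ordinary procedure.

1. Amplify the template with the new primers. The remaining 50 base pairs on either side leave ample room for the polymerase and the restriction enzyme to bind.

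2. Clean up the product and digest it with the usual enzyme, so that the run-off end stays in the same place.

3. Transcribe with T7 RNA polymerase, using the established recipe.

4. Purify the full-length transcript as before, and exchange it into the buffer in which the assignments were made. This also removes the magnesium supplied for transcription.

5. Bring the sample to the usual concentration and record the temperature series, starting at the temperature used for assignment so that the peaks can be followed from there.

There is no shortened RNA here to compare with a parent, and so the primer change calls for no extra spectra or trial constructs. Her assignments describe the very molecule she will be making. She should order the primers and run the series as proposed.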